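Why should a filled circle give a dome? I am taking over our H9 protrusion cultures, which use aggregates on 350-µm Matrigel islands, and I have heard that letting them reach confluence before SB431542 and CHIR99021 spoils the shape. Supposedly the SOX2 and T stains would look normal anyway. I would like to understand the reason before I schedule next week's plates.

The likely explanation is mechanical. Raising a local protrusion probably requires the right combination of pulling at the rim and tension in the center, and packed cells may disturb that combination. I can keep this as a working idea, but I should not pass it on as the established cause.

I can be firmer about the outcome. In our system, filled islands rarely protrude and generally dome. They also usually keep their SOX2-positive middle and T-positive border. So that radial pattern can form without the shape I want. This does not prove the mechanical account, though it does rule out using the stain as my test of success.

Fortunately, my schedule does not depend on settling the mechanism, because starting before confluence favors protrusion regardless. Half coverage or more works, although half is not a demonstrated threshold or optimum.

I will induce on the afternoon after seeding, while I can still see bare Matrigel, and on day three I will look in confocal side views for a local rise above a flat base.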